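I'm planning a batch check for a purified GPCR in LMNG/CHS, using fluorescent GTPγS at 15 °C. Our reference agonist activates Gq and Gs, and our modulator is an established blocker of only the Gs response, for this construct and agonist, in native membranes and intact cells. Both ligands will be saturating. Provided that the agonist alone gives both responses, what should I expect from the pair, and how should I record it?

A response that vanishes from an isolated protein can be ambiguous, because taking away the surrounding structure can itself weaken an interaction. With GPCRs, detergent sometimes removes just one coupling under one ligand condition, creating a selectivity that disappears in lipid.

To mislead you in that way, though, your ligand pair would have to permit Gs activation in a bilayer. You already know that it doesn't, for the very same construct, in both membranes and cells. Detergent cannot be the source of a selectivity that exists without it.

So the expected result is continued Gq activation, with Gs near baseline. Run the check as planned, comparing each response with its ligand-free control. If that pattern appears, record that the batch reproduces the known ligand-directed selectivity. There is no need to add a lipid reconstitution.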